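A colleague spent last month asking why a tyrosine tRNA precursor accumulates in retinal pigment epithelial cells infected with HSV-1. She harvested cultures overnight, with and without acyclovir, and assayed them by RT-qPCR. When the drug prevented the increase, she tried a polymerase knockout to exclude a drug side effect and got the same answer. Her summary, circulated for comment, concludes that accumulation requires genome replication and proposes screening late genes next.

The knockout addresses drug side effects, but both treatments also sharply reduce total viral RNA, which might explain the loss. Before screening late genes, she should test an ICP4 mutant, which transcribes abundantly without replicating. For every condition, she should spike equal amounts of total RNA before ribosomal depletion and compare viral reads per million spike-in reads. Induction by that mutant, backed by genome qPCR and a northern blot, would overturn the claimed requirement without proving that RNA amount is responsible. A negative result stays ambiguous unless its viral RNA reaches inducing levels.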